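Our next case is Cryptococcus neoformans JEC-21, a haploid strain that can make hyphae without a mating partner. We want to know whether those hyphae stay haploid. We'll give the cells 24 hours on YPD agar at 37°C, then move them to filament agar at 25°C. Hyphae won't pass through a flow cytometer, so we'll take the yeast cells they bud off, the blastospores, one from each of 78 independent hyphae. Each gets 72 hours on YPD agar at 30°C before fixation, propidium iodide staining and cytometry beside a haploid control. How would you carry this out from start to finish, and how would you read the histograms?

Since you're measuring descendants of the hyphae, I'd first ask whether diploid blastospores could become haploid during outgrowth. Seventy-two hours allows roughly 20 to 25 generations, but Cryptococcus diploids are generally stable enough to propagate on YPD. To hide diploidy, haploids would have to take over nearly every colony. Occasional chromosome loss won't do that, and partial reversion would leave mixed or intermediate peaks.

The other concern is that Cryptococcus can pause in G2 as cultures become stationary, so a haploid can show a large 2C peak. An identically grown control and attention to 4C cells should handle that.

After the 37°C step, spread cells thinly on filament agar at 25°C and wait for well-separated hyphae bearing blastospores. Micromanipulate one from each, well away from the original yeast growth and any basidial spore chains. Grow them on YPD as planned, recording any that fail, alongside JEC-21 and ideally a known diploid. Wash the cells, fix in 70% ethanol overnight at 4°C, rehydrate, digest thoroughly with RNase A and stain with propidium iodide at roughly 10 µg/ml, keeping cell density equal. Sonicate briefly, then collect at least 10,000 single cells per isolate on a linear scale with fixed settings, excluding doublets by pulse width against area.

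Set 1C and 2C from the haploid control. An isolate with peaks at those positions is haploid, even if their heights differ. A diploid lacks the 1C peak and has peaks at 2C and 4C. Rerun anything with only a 2C peak from a fresh log-phase culture, and restreak those with mixed or intermediate profiles. If all 78 match the control, conclude that the hyphae stay haploid through blastospore budding, with diploid-budding hyphae below about 4% at 95% confidence. That would not exclude a later, transient diploid stage in the basidium.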